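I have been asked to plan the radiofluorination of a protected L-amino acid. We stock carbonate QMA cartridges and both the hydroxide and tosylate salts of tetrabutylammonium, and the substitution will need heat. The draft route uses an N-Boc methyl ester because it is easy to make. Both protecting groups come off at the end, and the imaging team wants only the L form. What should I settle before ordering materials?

Protection comes first, because base can remove that alpha proton. Choosing tosylate is tempting, but it carries basic anions off the resin, and I would still expect nearly racemic product. Bicarbonate conditioning would raise the eluate's pH further, so I will rinse with only water. A tert-butyl ester should help considerably, and pairing it with N-trityl should preserve almost all the L form, even with hydroxide, probably partly through shielding. I will order that combination. Since the ranking is only a guide, I will measure enantiomeric excess before and after labeling.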